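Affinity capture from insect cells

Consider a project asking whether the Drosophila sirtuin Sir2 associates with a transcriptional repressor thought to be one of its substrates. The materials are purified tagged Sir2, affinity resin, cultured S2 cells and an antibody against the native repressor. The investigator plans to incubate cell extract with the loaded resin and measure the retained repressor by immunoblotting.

A pull-down signal arises when prey, in whatever state the cell left it, binds the bait and survives washing. A real partner can therefore give a poor signal. Immobilized SIRT7 recovers little endogenous Osterix from untreated mouse MC3T3-E1 cells, but recovers it when the cultures first receive nicotinamide, a broad sirtuin inhibitor. The likely explanation is that cellular sirtuins otherwise remove acyl groups that assist binding. Osterix overexpressed in HEK293T cells binds strongly with no treatment, so a transfection pilot can conceal the difficulty.

For the fly project, build a comparison into the first experiment.

1. Treat living S2 cultures with nicotinamide or vehicle. An initial setting to adjust is 10 mM for 24 hours, borrowed from conditions that raise Osterix acylation in primary osteoblasts. Work on a small scale, since a day of exposure alters cell function.
2. Harvest after treatment. Inhibitor supplied only at lysis cannot restore modifications already lost.
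3. Save an input sample from each extract. This reports the repressor's presence, though not its acylation.
4. Incubate 500 µg of each extract with 30 µg of immobilized bait overnight at 4°C, without added NAD⁺. Run tag-only resin alongside each.
5. Wash five times, elute, and blot the bound material beside the inputs.
6. For each extract, subtract the tag-only signal from the bait signal and divide by its own input.

Is pretreatment sure to help? It can be relied on for SIRT7 and Osterix from MC3T3-E1 cells. With Sir2 and an insect protein the benefit is not established, so it is worth trying, with the vehicle culture as the check. A larger captured fraction after treatment shows that ordinary extract understates binding, without proving that the repressor is a substrate.

Judge the interaction only with both results in hand, and adopt pretreatment if it improves recovery.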